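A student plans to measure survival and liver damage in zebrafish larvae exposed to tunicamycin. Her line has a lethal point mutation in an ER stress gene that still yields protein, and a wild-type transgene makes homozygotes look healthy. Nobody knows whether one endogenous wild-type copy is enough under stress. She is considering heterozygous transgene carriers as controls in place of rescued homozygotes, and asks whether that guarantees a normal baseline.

What could go wrong without the switch?

Her controls could die or mask a phenotype. Healthy-looking, transgene-rescued eIF2α mutant mice die under acute ER stress, perhaps from too little wild-type protein. In fish, this is an untested risk.

Is the switch sure to work?

No. Heterozygous carriers are the default, but this gene may be haploinsufficient.

What should she do?

She should expose heterozygous carriers and wild-type larvae together, analyzing rescued homozygotes separately as possible partial loss-of-function mutants. If the carriers fare worse than wild type, she should take wild type as her baseline.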